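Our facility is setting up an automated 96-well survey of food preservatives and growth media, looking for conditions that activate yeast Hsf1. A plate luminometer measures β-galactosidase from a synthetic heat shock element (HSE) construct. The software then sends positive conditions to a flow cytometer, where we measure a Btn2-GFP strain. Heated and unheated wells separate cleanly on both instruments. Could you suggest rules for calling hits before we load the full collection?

Each reading arises when a stress acts on a particular promoter and the cell makes a particular protein. Your instruments therefore watch different outputs, which can agree for heat and diverge elsewhere. Peroxide can raise HSE-lacZ with little change in Btn2 or Hsp26, and glucose starvation can raise those proteins with little change in lacZ. Your software could lose starvation at the luminometer and peroxide at the cytometer.

Send every condition to both instruments, add an Hsp26-GFP strain, and change the rule so that any reproducible responder earns a candidate call.

First run qualification plates with exponentially growing cells. Cross all three reporters with dose and time series of peroxide, low glucose and representative preservatives. Subtract background, normalize luminescence for cell amount, and divide by identically handled mock wells. Record which reporters serve each stress, keeping the full set for unfamiliar conditions. Experience across labs is inconsistent, and a different readout may shift the gaps, so rely on these plates for your assignments.

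Follow up candidates with HSE-mutated promoters, and label uniformly flat conditions "activation not detected."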